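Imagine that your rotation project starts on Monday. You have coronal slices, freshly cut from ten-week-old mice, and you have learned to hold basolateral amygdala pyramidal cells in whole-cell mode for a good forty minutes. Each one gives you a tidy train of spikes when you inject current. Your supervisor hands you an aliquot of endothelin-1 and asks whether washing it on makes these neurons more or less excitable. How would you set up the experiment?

Most of you would reach for something like 50 nM, reasoning that peptides get into slices poorly. The spikes would vanish, and you would announce powerful inhibition. But what else is in that slice? It has blood vessels, and they still contract. Even 1 nM endothelin-1 squeezes them and upsets your recording, probably by dragging the tissue under your pipette. You cannot credit that silence to neuronal receptors.

Would a blocker settle it? No, because it protects the vessels too. Nor would vehicle, which never constricts them.

So let the vessels pick your dose. Try 50, 100 and 200 pM, each on a new slice, with a large nearby vessel on camera. Keep the highest dose at which nothing narrows or moves and series resistance holds within 15% for half an hour. You will probably land near 200 pM, though that figure has thin support, so do look. Then run your current steps alongside time-matched vehicle. Expect a cell that needs more current and fires less, but still fires. Resist turning up the dose for a prettier figure.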